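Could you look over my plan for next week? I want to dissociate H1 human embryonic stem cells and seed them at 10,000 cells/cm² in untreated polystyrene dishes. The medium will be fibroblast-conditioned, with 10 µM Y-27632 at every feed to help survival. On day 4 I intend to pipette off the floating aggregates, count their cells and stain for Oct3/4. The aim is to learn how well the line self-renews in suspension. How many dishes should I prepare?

Change the plan before ordering dishes, because your cells will mostly be on the bottom. Sparse H1 cells in conditioned medium with continuous Y-27632 attach to untreated polystyrene and multiply largely as separate cells. They retain Oct3/4, Nanog and the ability to form all three germ layers. Collecting only the medium would miss them and make a healthy culture look like a failure.

The inhibitor does more than aid survival. It loosens junctions that depend on ROCK and myosin II, which probably helps the cells stay apart. Nobody knows why they stick to the plastic.

If you can use an adherent culture, keep your density, medium and 10 µM dose. Count and stain the attached cells, and passage with trypsin-EDTA every 3–4 days, since crowding brings small clusters. Expect slightly slower growth than on Matrigel.

If you need floating material, seed about ten million cells per untreated 10 cm dish in unconditioned medium without inhibitor. That gives embryoid bodies, which differentiate. Since your question concerns self-renewal, keep your recipe and assay it as an attached culture.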